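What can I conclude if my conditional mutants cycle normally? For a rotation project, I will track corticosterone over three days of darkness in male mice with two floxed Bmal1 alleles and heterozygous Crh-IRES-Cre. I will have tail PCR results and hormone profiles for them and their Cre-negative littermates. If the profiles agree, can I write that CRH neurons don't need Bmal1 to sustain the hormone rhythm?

No, because the protein may still be there. In such males, a single Cre copy leaves BMAL1 in paraventricular CRH neurons, while a double dose removes it and roughly halves the hormone's amplitude in darkness. Labs get differing results, so compare CRH/BMAL1 co-staining in your own zero-, one- and two-copy floxed mice at a matched circadian time. Heterozygotes are fine if they lose the protein. If only homozygotes do, test those alongside homozygous Cre-only mice, which check for effects of the knock-in itself. Should those controls be abnormal, or neither dose delete, switch deletion methods.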